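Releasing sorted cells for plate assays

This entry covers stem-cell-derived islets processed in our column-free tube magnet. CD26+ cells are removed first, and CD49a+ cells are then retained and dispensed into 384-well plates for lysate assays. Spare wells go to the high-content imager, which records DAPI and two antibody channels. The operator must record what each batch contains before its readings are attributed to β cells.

Each lysate pools whatever the beads retained, which can include δ cells alongside β cells.

1. Seed spare wells sparsely, because overlapping cells look polyhormonal.
2. Stain for insulin and somatostatin, because choosing glucagon or SLC18A1 as the partner leaves δ cells unidentified.
3. Image several hundred cells and divide insulin-only and somatostatin-only counts by all nuclei, giving β purity and δ carryover.
4. Flag substantial carryover, because δ cells contribute to the readings.
5. Repeat for every batch, because evidence from different laboratories is inconsistent.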